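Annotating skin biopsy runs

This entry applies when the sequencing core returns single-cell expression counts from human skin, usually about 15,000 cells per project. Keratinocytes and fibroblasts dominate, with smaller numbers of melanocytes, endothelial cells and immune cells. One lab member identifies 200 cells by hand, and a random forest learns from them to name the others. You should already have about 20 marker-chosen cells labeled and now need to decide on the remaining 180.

1. Remove doublets with a dedicated tool, so that selection need not avoid them.
2. Fit the forest and rank unlabeled cells by H = −Σ p log₂ p over their class probabilities, which measures indecision.
3. Label the top ten. Do not retreat to a band near the 75th percentile, because on filtered data that usually performs below random sampling.
4. Discard suspicious picks individually, which keeps the other difficult cells available.
5. Repeat from step 2 until you have 200 labels, since each batch changes what the model finds hard.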